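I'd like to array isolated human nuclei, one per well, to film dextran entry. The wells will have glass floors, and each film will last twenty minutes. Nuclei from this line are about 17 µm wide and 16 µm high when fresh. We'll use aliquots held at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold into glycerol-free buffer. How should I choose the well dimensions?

Your wells must exclude a second occupant by fit, yet a preservation step separates the objects you have dimensions for from those you'll load. Putting a sample back in its old medium need not give it back its old shape. Wells cut for fresh nuclei could here be roomy enough to admit pairs, spoiling your single-nucleus traces.

Nuclei stored your way can stay about a quarter smaller in width and a third smaller in height after dilution. The cause is unknown and the evidence limited, so use factors of 0.74 and 0.67 only for a first drawing: about 12.6 µm wide and 10.7 µm high, with clearance added afterwards.

Then measure at least 20 fresh and 20 thawed nuclei from one preparation, on glass in the final buffer, repeating at your working delay in case they recover. Draw the final wells around the thawed distribution. Individual widths scatter by two or three micrometres, so include several diameters.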